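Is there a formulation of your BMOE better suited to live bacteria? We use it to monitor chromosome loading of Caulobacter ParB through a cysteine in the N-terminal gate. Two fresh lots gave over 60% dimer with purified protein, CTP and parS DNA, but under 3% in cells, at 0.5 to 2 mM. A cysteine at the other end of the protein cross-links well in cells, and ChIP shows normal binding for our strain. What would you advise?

A different formulation is unlikely to help. Your purified protein result shows that the BMOE is active, and the other cysteine shows that it enters cells and reaches ParB.

Most likely, few gates are closed when the reagent arrives. The C-terminal domain dimerises constitutively, whereas the gate must close for loading but need not stay closed. In B. subtilis, much of the ParB near parS appears to have an open gate, probably because of CTP hydrolysis, so normal ChIP goes with very little dimer. Caulobacter may behave similarly, but that needs checking. I'd use ChIP-qPCR at parS, flanking sites and a distant locus to compare loading.

Clamps may also reopen during harvesting and washing. To check, add 1 mM BMOE directly to a culture in thiol-free minimal medium, quenching after five minutes with 25 mM 2-mercaptoethanol. Run your usual preparation alongside, with the C-terminal cysteine as a positive control.

The other possibility is that this cysteine reacts poorly in cells, for example because a partner such as ParA shields it. To test this, put it into a hydrolysis-defective ParB that stays closed, such as E102A, expressed from an inducible promoter. Strong cross-linking would mean that the site works and the wild-type closed fraction is low. Use this only as a control, since such mutants can also accumulate closed clamps off DNA. If it stays weak and you want to study gate conformation, try two or three other gate positions, validating them in vitro first.

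Also check that your purified dimer is detected efficiently on the same blot, since poor transfer could understate the yield.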